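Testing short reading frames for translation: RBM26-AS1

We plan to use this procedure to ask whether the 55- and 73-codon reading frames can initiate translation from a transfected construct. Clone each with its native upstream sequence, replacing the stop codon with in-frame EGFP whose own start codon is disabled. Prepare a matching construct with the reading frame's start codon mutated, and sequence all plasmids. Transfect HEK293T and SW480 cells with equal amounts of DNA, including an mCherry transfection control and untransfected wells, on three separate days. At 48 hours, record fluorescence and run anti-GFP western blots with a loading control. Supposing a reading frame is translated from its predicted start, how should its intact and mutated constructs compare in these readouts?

I'll start with how a ribosome could make EGFP here. Its own start codon is disabled and the reading frame's stop is removed, so a green product requires initiation elsewhere in the same frame. Keeping the native upstream sequence preserves the local initiation context, and mutating the predicted start tests whether that codon is responsible.

I do wonder about attaching a 27 kDa protein to a peptide of only about 6 or 8 kDa. EGFP could stabilise the peptide or change its location, which would matter if I wanted its natural abundance or distribution. But the question is whether initiation occurs, and the tag lies downstream of the start and is identical in both constructs. It has no plausible way to create a large dependence on that one codon, so it doesn't undermine the comparison.

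Could another in-frame start, including a near-cognate codon, keep the mutant green? It might leave some signal, but it would have to rival the predicted start to erase the contrast. Near-cognate initiation is usually much weaker, and an internal start would give a shorter product that the blot should help identify. Meanwhile, mCherry and the loading control let me check that a missing signal isn't due to poor transfection or loading.

So, if a frame is translated from its predicted start, I expect the intact construct to give EGFP fluorescence above untransfected wells and an anti-GFP band at roughly 33 kDa for the 55-codon frame, or 35 kDa for the 73-codon frame. Its mutant should lose that band and show much weaker or background green fluorescence, with comparable mCherry and loading signals. I expect the same pattern in both cell lines, although brightness may differ. That would show that the frame initiates translation from the transfected construct, leaving production from endogenous RBM26-AS1 as a separate question.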